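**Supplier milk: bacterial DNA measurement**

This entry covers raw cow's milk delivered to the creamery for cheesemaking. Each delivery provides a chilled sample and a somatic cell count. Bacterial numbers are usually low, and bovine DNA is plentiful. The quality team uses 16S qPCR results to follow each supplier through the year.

1. **Before any centrifugation, combine 45 mL milk, 3 mL 0.5 M EDTA (pH 8.0) and 2 mL TE.** This prevents a casein clot. Briefly treating the pellet instead leaves roughly a quarter to a third of the signal, even when the chelator seems sufficient.
2. Collect cells at 13,000 × g (20 minutes, 4 °C). Remove fat, resuspend in 1 mL supernatant, respin (16,000 × g, one minute) and retain 100 µL with the pellet.
3. Expose host DNA with 880 µL quarter-strength Ringer's and 20 µL proteinase K (20 mg/mL; 55 °C, 30 minutes). Spin (5,000 × g, five minutes) and discard the liquid.
4. Destroy that DNA with 10 U DNase I in 100 µL magnesium-containing buffer (37 °C, 20 minutes). Inactivate (85 °C, 10 minutes).
5. Apply lysozyme with mutanolysin, then proteinase K, for 30 minutes each. Bead-beat too, because enzymes alone often yield little, and column-purify.
6. Run qPCR with blanks. Never change the EDTA order midyear, because that could imitate a hygiene change.

Support for the gain is limited, so verify it on replicate portions of one delivery.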